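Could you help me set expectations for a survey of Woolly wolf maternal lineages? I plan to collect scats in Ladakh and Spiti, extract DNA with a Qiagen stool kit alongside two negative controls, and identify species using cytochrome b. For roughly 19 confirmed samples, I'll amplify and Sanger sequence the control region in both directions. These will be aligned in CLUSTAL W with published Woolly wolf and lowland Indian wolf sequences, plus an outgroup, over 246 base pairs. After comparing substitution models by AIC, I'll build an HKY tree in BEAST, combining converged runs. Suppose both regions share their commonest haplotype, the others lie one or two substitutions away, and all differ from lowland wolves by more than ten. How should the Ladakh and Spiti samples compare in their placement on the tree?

I start from what the tree responds to, which is the substitutions in those 246 bases. It knows nothing about collection sites. Identical sequences from Ladakh and Spiti give it no means of separating the regions, and one or two substitutions amount to only 0.4 to 0.8%, against more than 4% from lowland wolves.

Could something else produce that shared haplotype? Scats can come from dogs, and one sample can contaminate others. But ordinary dog sequences would fall well away from the published Woolly wolves, and cytochrome b provides a further check. Contamination would have to affect many samples while sparing both blanks and leaving clean reads in both directions, which seems unlikely. If the regions really held distinct lineages, I would expect consistent differences between them, whereas here their commonest sequence is the same.

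I also wonder whether choosing BEAST could create the grouping. To overturn it, another method would have to outweigh more than ten differences with only one or two, and at such shallow divergence there is little saturation to mislead it. Likelihood, parsimony and neighbour joining should recover the same main split. The fine branching is less dependable, because BEAST draws bifurcations even among identical sequences, so I would disregard weakly supported twigs.

I would expect the Ladakh and Spiti samples to be intermingled in one shallow, probably well-supported clade with the published Woolly wolves, clearly separate from lowland Indian wolves. They should not form two regional clades, although a rare haplotype may turn up in only one region. That indicates shared maternal ancestry, without by itself measuring present gene flow, and a haplotype network would show the small differences most clearly.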